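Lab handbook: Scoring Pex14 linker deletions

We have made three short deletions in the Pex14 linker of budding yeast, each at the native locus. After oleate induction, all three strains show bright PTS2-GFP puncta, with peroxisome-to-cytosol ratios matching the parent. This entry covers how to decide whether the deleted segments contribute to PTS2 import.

Retest with less Pex7 before calling any segment dispensable. Spare carrier and new synthesis may keep puncta bright even when recycling fails.

1. Build parent and mutants with and without a tetracycline riboswitch just upstream of the PEX7 start codon. Include a PTS1 reporter to reveal general damage, and pex7Δ to define failed import. The knockout cannot reveal spare capacity.
2. Induce all strains for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline, which represses translation through the riboswitch.
3. Immunoblot functionally tagged Pex7, aiming for a similar, roughly tenfold reduction across riboswitch strains. Weaken repression if parental import fails, because the comparison needs a working reference.
4. Compare fluorescence ratios at both levels. A PTS2 gap that opens on depletion, with PTS1 unaffected, means the segment is required when Pex7 is limiting.
5. Look for trapped carrier at native expression, since depletion cannot separate poor entry from poor return. Clear lysates at 2,000g, pellet at 20,000g, and compare pellet with total Pex7. Enrichment in a mutant suggests failed return.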